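Polymer–RNA complexes precoated with polysorbate 80 bind extra targeting protein and have normal size and charge in buffer. Even so, their uptake by cells can vanish, possibly because culture medium breaks them apart. Reassuring measurements under one set of conditions can conceal failure under a more exacting set.

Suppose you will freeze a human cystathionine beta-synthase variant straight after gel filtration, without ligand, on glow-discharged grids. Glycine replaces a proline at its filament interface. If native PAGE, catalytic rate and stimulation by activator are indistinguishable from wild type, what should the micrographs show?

Bench measurements are again being asked to predict performance elsewhere, and they will miss any weakness they don't strain. The gel is like sizing in buffer, while activity, like targeting-protein binding, can be sound without securing the outcome. Dimers are active and activatable, so predicting filaments may greatly overestimate particle size. Be prepared for free dimers with occasional tetramers, although not every interface change abolishes filaments.

1. Locate each substitution on the filament structure, and heed an interface position even when assays are normal.
2. Measure thermal unfolding alongside wild type. Earlier melting is a second warning.
3. For interface variants, blob-pick single dimers first, with a larger pick for tetramers and no helical symmetry.
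4. Screen beside wild type in matching buffer and concentration, and trace only where filaments are visible.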